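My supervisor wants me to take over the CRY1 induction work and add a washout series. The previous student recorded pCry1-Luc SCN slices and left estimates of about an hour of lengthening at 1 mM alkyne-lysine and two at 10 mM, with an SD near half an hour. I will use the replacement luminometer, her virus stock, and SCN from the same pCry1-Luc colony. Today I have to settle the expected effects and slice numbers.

Borrowed period effects become doubtful when the reporter line changes, especially if one reporter modifies a partner of the induced protein. Had her estimates come from PER2::Luc, I would expect more lengthening in my slices, perhaps double at the top dose, and activity at a dose that had seemed inert.

Her slices and mine are both pCry1-Luc, however, with native PER2 and the same virus. A replacement light detector does not change their sensitivity to CRY1. I will use her estimates of one and two hours as they stand.

For two comparisons against vehicle at 80% power, I need about 19 × (SD/effect)² + 1 slices per group. Trimming the smaller effect to 0.8 h as ordinary planning caution, with an SD of 0.5 h, gives nine. I will prepare twelve at 10 mM to cover the usual losses from damping.

Once I have checked the new instrument's temperature, I can record several cycles each of baseline, treatment and washout as planned.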